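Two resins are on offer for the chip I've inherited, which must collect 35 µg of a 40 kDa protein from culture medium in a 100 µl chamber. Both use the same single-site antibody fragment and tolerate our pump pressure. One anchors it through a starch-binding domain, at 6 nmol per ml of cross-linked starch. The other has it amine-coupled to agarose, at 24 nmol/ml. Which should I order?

My instinct favours the anchor, since it should leave the binding site unharmed. But that compares molecules, and what I have to fill is a chamber. Better presentation can raise efficiency only as far as 100%, whereas sparse loading can cost severalfold. Fusion anchors can impose that cost, probably because they and their linkers occupy extra surface. It is how dextran-anchored streptavidin can end up with half the capacity of its amine-coupled counterpart.

Whatever explains the starch resin's density, my chamber would contain just 0.6 nmol of fragment. With every site working, it could hold 24 µg. I would lose at least 11 µg per run and might conclude that the cells were secreting poorly.

I should rank the two by density times targets bound per ligand. Taking provisional efficiencies of 0.75 for anchoring and 0.5 for coupling gives 4.5 and 12 nmol/ml, or 18 and 48 µg per chamber. Those efficiencies are borrowed from streptavidin, and coupling could hurt this fragment more. I'll order the agarose, overload one chamber at our working flow rate, and measure flow-through, washes and eluate. To keep 35 µg within 80% of capacity, I need to find at least 44 µg bound.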